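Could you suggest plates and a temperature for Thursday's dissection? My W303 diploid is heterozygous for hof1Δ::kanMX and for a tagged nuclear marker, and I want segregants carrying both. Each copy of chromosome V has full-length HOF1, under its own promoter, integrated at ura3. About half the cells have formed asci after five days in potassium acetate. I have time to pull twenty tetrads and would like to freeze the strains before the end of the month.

Dissect onto ordinary YPD and incubate at 30°C. Both copies of chromosome V carry HOF1, so every spore will inherit the intact gene at ura3, whichever allele it receives at the native locus.

The choice of plates becomes critical when W303 spores have no working HOF1. Those spores die on rich medium even at 25°C, although most grow on synthetic glucose medium at that temperature. They need to be dissected onto fully supplemented synthetic plates and kept on them. Your segregants will still make Hof1, so they need neither special plates nor a cooler incubator.

Digest as usual, pull your twenty tetrads and allow two or three days for colonies to form. Replica plate onto YPD with G418 to score the deletion, then score the nuclear tag. If the two loci are unlinked, about a quarter of the spores should carry both. Most tetrads should give four colonies, with G418 resistance segregating two to two. Check mating types, grow several suitable segregants in YPD and freeze them.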